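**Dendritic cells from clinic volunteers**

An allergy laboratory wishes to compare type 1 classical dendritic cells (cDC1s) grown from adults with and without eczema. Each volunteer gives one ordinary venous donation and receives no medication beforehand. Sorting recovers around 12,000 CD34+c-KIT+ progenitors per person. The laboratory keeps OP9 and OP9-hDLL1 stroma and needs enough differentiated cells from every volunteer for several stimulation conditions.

Non-mobilized progenitors can stall in cytokines alone and grow poorly on OP9-only stroma. Omit pre-expansion. Seed 1,000 per round-bottom well onto 2,250 human marrow mesenchymal stromal cells (16 Gy) and 750 OP9-hDLL1 cells (30 Gy), plated the previous day. Culture for 14–21 days with FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 each), IL-7 (1) and M-CSF (0.5), replacing half the medium weekly. Expect roughly 100-fold expansion, about ten times the OP9/OP9-hDLL1 yield, with proportionally more cDC1-like cells. Because laboratories report mixed results, confirm the advantage locally.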